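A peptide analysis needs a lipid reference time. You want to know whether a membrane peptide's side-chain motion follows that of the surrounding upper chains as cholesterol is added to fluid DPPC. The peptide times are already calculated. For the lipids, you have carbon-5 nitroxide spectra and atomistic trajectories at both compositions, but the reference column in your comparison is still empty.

Fill it from the unlabelled lipids. Cholesterol can strongly order them without appreciably changing their time, while the nitroxide slows about twofold and could falsely appear to track your peptide. Avoid fixed-diffusion cone estimates, which shorten the time artificially.

At sn-2 carbon 5, let u be the unit cross product of both C–H bonds. Calculate ⟨P2(u(0)·u(t))⟩, make sure it levels off, and fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S² with order S free. Your reference is wτ1 + (1 − w)τ2. Not every laboratory finds this behaviour, so check each composition yourself.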